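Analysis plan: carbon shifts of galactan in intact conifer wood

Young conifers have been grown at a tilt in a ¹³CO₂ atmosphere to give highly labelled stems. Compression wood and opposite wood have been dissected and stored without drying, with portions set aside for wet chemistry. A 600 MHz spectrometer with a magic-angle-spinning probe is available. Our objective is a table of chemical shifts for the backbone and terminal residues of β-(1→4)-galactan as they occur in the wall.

Rationale. We expect this galactan to be disordered and restricted in motion despite the never-dried storage. Experiments that select mobile polymers will therefore isolate it poorly. INADEQUATE, however it is polarised, is likely to leave gaps because the lines are broad and overlap cellulose. We will assign residues through spin diffusion from C4 and subtract a galactan-poor background.

Preliminary check. This approach rests on severe compression wood from young plants of a single pine species. We will therefore compare a 1D cross-polarisation (CP) spectrum with direct-polarisation spectra at 2 s and 20 s delays. If the short delay favours sharp galactan signals, we will use direct-polarisation INADEQUATE. If the carbohydrate region remains broad, we will proceed as follows.

Acquisition. Both tissues will undergo identical 2D ¹³C–¹³C CP proton-driven spin diffusion experiments at room temperature and 12 kHz spinning, with a 1 ms ramped contact, 2 s recycling and roughly 7 ms of indirect acquisition. Mixing will be fixed at 30 ms to obtain mainly intra-residue peaks, since 400 ms would introduce adjacent polymers.

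Processing. Each dataset will receive 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect dimension.

Subtraction. We will take slices from both spectra at the two galactose C4 positions, 78.5 ppm for 4-linked residues and 69.5 ppm for terminal residues. For each pair we will compute:

difference = compression slice − k × opposite slice

The initial k will equalise the cellulose C4 signals at 89 ppm. We will repeat the calculation with higher and lower values and reject peaks whose positions move.

Acceptance. Each difference must contain a full galactose pattern. For the backbone, this includes C1 around 105 ppm, C2, C3 and C5 between 72 and 76 ppm, and C6 around 62 ppm. Breadth alone will not disqualify a peak. Sugar analysis of the reserved portions must confirm enrichment.

Reporting. We will report shifts without deriving galactan content, because the reference contains some galactan and its other polymers also differ.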